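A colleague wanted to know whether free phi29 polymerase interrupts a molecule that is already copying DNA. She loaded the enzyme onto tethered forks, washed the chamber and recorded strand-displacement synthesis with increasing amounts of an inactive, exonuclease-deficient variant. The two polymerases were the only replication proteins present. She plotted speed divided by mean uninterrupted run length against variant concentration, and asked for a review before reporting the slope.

Run length reflects both spontaneous stopping and interruption by a competitor, so the slope measures interruption only if spontaneous stopping stays constant. That can fail at forks with a separate helicase, which dead polymerase may bind and stabilize, lengthening runs without displacing anything. Here the polymerase opens the duplex itself, and there is no helicase to stabilize. Her usual analysis is appropriate. She should fit v/L = k₀ + k_ex·c, using speed v, run length L and variant concentration c, and report k_ex with its uncertainty. The intercept k₀ gives spontaneous stopping.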